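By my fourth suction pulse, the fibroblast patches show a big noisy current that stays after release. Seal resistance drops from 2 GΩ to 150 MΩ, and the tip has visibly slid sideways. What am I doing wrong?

Your pipette is almost certainly moving when you apply suction and tearing the seal. The current that persists at 150 MΩ is leak.

The likeliest cause is a loose holder cap or a worn or oversized gasket. Fit a new gasket matched to your glass's outer diameter, seat the pipette fully and tighten the cap snugly. Next comes the suction line tugging on the holder. Use soft silicone tubing for the last stretch and tape it to the manipulator, leaving a small slack loop. Finally, check for play in the holder, headstage clamp and manipulator.

To tell these apart, focus at 40× on a tip just above the coverslip and give ten of your usual pulses. It should move less than about a micron. Movement with pressure alone points to the gasket or cap, movement when you handle the syringe or tubing points to the line, and creep without pulses points to the manipulator or a pulling cable.

Once the tip stays put, start at -10 mmHg and increase in 10 mmHg steps, using 200 to 500 ms pulses about 10 seconds apart. If seals still fail, lower the peak pressure and try smaller, fire-polished tips. Keep only sweeps from before any movement, where the current returns to baseline and the seal stays above 1 GΩ.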